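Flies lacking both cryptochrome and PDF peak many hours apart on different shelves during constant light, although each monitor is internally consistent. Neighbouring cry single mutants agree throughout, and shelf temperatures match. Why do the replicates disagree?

My best bet is unequal light. These flies still sense light through their eyes, and without CRY and PDF their activity phase in constant light can move by hours with brightness, while cry singles barely shift.

1. Intensity or spectrum may vary between shelves. Measure at the tubes, plot phase against intensity, and equalise with diffusers or repositioning.
2. Monitors may hold cohorts with different histories, which weakly entrained flies retain. Match age, rearing schedule, loading time and days in LD.
3. Vibration or small temperature cycles may act as local time cues despite matching averages. Log each shelf for 48 hours.

Split one fresh cohort across shelves from the start of entrainment. Continued disagreement implicates the shelf, while agreement implicates history. If you can't equalise conditions, mix genotypes within monitors and report each shelf separately, since the genotype difference can reverse with brightness. Test roughly 30, 300 and 1,000 lux before calling it an advance or delay.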